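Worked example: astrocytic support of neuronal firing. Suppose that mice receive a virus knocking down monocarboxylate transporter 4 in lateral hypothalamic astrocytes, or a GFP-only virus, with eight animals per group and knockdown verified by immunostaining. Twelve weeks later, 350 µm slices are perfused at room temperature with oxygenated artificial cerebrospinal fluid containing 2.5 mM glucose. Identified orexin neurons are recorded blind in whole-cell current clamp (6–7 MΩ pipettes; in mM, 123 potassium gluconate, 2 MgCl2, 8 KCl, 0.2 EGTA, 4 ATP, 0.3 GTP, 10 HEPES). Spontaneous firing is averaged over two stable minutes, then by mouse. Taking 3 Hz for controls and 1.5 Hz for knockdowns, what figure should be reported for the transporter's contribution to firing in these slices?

Let's start with the arithmetic: 3 Hz minus 1.5 Hz is 1.5 Hz, or half the control rate. Before accepting that, we should consider the pipette. We are studying metabolic support while supplying the neuron with 4 mM ATP and diluting its own metabolites. Could that create or distort the difference?

To create it, dialysis would have to slow knockdown neurons selectively, or speed up controls, by about twofold. Both groups receive the same solution, and the obvious effect of supplying ATP is to close KATP channels in fuel-starved cells, which would narrow the gap. Nor must it erase the gap. Fairly fine 6–7 MΩ tips limit exchange, ATP near the membrane still depends on local production and consumption, and the astrocytes supplying lactate are not dialysed. We also have stable firing and a twofold difference that persists during recording. Some attenuation is possible, but nothing here warrants a correction.

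Could bath glucose hide the dependence instead? At 2.5 mM it is near the brain's physiological range, so we are not flooding the slice with alternative fuel, and both groups share it.

We should report that astrocytic MCT4 knockdown lowered spontaneous orexin neuron firing by 1.5 Hz, a 50% reduction, with a confidence interval from the eight mice per group. That is the knockdown-sensitive share of firing in these slices under these recording conditions.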